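Can something pass inspection and still not work? Pancreatic progenitors grown from stem cells can display both accepted identity markers and go on to make few insulin-producing cells, possibly because they have taken on a partly intestinal character.

Mouse leukemia virus cores, too, can stay intact in a reaction mix while copying little RNA into DNA. The reason is unknown, but recovering more cores need not mean more synthesis. Each inspection asks less than the real job does.

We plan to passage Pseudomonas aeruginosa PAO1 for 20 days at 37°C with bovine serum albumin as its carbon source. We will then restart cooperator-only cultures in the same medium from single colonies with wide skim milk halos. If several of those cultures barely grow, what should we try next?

These founders also face an easier test than their job, so some could pass undeservedly. The halo, like the markers or the core, omits something: digestion beyond the first cuts. After evolution on casein, normal halos conceal rpoS mutants that cheat on a secreted aminopeptidase, sometimes a quarter of the population. On albumin that is a suspicion to test before picking more halos.

1. Patch all founders, with wild-type and rpoS controls, onto ammonium-free M9 containing 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate.
2. Flag weak or absent growth after 24 hours at 37°C, and sequence rpoS in flagged and unflagged isolates.
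3. Test both groups on albumin, alone and at 1:99 with a cooperator. Cheaters should grow poorly alone but increase their share in mixture.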